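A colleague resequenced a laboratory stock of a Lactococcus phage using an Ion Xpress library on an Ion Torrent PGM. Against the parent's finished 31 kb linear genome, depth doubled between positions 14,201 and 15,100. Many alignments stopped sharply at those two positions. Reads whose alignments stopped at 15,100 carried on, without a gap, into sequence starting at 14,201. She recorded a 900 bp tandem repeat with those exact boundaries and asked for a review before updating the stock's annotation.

Depth doubles when reads from two copies of a sequence are mapped onto one. Alignments then stop at the boundaries either because the sequenced fragments physically end there or because the reads continue into sequence that the reference places elsewhere.

The first case calls for caution at the tips of a phage genome. If terminal DNA is underrepresented in an Ion Torrent library, the read edges and the depth change move inward together, sometimes by roughly 75 bp. Such ends remain approximate until run-off Sanger sequencing of virion DNA fixes them.

Her reads, however, continue from 15,100 straight into 14,201. The copies are joined to each other in the middle of the genome, so the boundary has been read directly from continuous DNA. Losing DNA from the tips cannot move that junction. Her usual reading is right, and she can finish with the routine steps.

1. Compare mean depth inside the interval with that in its flanks. A ratio near two supports two copies.
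2. Collect the clipped reads at both boundaries and realign their clipped portions, checking that both strands support the same head-to-tail join.
3. Look for identical bases on the two sides of the join. If they allow several equivalent placements, choose one by a stated convention. This does not change the length.
4. Calculate the repeat unit as 15,100 − 14,201 + 1, which is 900 bp.
5. Insert the second copy into the reference and map the reads again. Depth should level out, and the previously clipped reads should align across the junction in full.

She can then annotate the 900 bp tandem repeat at the coordinates she recorded. There is no reason to call its length a minimum, widen its boundaries or order run-off reactions.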